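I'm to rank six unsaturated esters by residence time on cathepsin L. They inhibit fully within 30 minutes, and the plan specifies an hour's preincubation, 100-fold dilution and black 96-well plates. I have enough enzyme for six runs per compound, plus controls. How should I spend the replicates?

Six identical runs would all ask at the same early moment, and no amount of repetition separates slow from unable. Some rats that show no preference for a nicotine lever in early training develop one later, when doses cost more presses. An early cut misclassifies them.

My late learners would be esters that eventually inactivate for good, probably through a sluggish covalent step. I'd be ranking them as though they always let go.

Mild Michael acceptors can inhibit in minutes and become irreversible only over hours, so progress curves can't justify that preincubation. I'll put three runs at 1 hour and three at 12, each against vehicle-treated enzyme of the same age. Only compounds with substantial, stable recovery get ranked as reversible. Those dropping towards zero I'll list as provisional slow inactivators.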